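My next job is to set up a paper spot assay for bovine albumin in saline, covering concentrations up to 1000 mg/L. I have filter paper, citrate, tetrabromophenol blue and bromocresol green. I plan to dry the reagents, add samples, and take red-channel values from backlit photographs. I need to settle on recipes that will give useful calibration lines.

Ordinarily I'd copy the standard buffers, pH 3 for tetrabromophenol blue and pH 4 for bromocresol green, but that throws away half to two thirds of the available slope. Each dye needs one unit more. Piling on citrate would flatten the response, and I'd have to retune strength and pH for buffered samples, which can read falsely high. Mine are just saline. I'll deposit 5–10 mM tetrabromophenol blue and 250 mM pH 4 citrate separately, and make the other set with 2.5 mM bromocresol green in 10 mM citrate at pH 5.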